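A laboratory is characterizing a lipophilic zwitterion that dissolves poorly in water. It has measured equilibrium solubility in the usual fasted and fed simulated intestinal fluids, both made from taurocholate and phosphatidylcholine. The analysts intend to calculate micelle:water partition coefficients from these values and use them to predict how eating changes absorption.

**1. How could the prediction go wrong?**

These fluids lack oleic acid, which can roughly halve fasted solubility. The coefficients may therefore exaggerate fasted exposure and shrink the predicted food effect.

**2. What should the analysts do?**

They should measure both fluids with and without oleic acid plus cholesterol, fit the standard and supplemented pairs separately, and check each against fasted clinical exposure.

**3. Could they simply halve their solubilities?**

No, because fed solubility can rise or fall with pH, and the evidence is too thin to generalize. They should test their own compound, covering pH 5, 6.5 and 7 in fed fluids.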